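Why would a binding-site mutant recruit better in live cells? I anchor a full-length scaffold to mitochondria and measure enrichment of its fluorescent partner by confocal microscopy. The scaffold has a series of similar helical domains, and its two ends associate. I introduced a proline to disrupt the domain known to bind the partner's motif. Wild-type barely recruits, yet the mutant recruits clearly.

Your wild-type may be folded shut, making it a misleadingly low reference. Imaging depends on accessible sites just as pulldowns do. Destabilising one domain can loosen the closed protein and uncover enough related sites to more than replace it.

Normalise enrichment to mitochondrial scaffold signal across at least three experiments. Remove the partner's motif, which should eliminate the extra recruitment, and anchor individual domains to find which others bind. Your original site can still be genuine. To check the unproven opening explanation, try a separate activating mutation with and without the proline.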